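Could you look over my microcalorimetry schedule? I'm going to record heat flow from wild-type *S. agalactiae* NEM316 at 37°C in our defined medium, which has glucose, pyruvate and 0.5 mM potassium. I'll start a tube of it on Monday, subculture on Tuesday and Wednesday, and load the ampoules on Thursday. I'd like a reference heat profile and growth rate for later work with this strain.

A heat trace sums the output of every cell in the ampoule, so it represents the wild type only if the population is still wild type. Your three precultures are enough for this medium to enrich NEM316 for mutations in *fabT*, the fatty acid synthesis repressor gene. Growth that looks ordinary will not rule them out.

Before booking the instrument, passage three cultures in defined medium and three in Todd Hewitt. Sanger-sequence *fabT* from the stock and from bulk pellets at the first and third passages. At a double peak, estimate the mutant share as mutant height divided by the combined mutant and wild-type heights. Variants below roughly 15–20% can escape detection.

Keep your schedule if everything reads clean. Go back to a verified colony if the stock or broth cultures carry mutants. If only defined medium produces them, first try growing separate colonies overnight in Todd Hewitt, regrowing to OD600 0.4 and saving a pellet. Wash twice in defined medium and load at about 0.05. After the run, recover each ampoule's contents and compare its *fabT* trace with that pellet's.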